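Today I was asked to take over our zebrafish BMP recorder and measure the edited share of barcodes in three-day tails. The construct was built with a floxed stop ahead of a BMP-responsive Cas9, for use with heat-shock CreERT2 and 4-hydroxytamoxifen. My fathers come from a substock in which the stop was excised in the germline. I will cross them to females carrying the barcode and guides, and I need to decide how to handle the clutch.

Do these embryos need a long series of heat pulses? That matters when every cell must remove its own stop cassette using short-lived bursts of heat-induced CreERT2, because a few shocks leave most cells locked. My embryos inherit an allele that is already excised, so Cas9 is free to respond to BMP in every cell of a carrier. Heat and drug have nothing left to unlock. I will raise the clutch normally at 28.5°C, collect tails on day three and sequence the barcodes, using Cas9-negative siblings as my unedited baseline.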